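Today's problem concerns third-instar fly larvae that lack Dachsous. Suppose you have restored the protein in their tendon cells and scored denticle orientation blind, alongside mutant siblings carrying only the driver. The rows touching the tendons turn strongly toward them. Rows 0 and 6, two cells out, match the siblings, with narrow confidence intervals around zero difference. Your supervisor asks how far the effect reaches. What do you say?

Rows 0 and 6 have stayed put, and that makes this case easy. Had they moved, you would need caution, because distant cells can shift even when signalling is impossible. You would then drive the same transgene in larvae lacking Fat, give them their own baseline, and count only the excess over their shift. Here there is no distant change to inflate the range, so the ordinary sibling comparison answers the question. Report that immediate neighbours repolarise with no detectable spread, and give the intervals to show how small an effect could have escaped you.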